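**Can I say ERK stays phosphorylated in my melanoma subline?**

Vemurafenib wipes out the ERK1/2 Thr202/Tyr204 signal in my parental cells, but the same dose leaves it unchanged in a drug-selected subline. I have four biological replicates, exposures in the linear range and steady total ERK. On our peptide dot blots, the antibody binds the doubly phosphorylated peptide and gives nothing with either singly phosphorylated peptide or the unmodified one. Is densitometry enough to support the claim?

**Best answer**

Yes, it is. A flat band at two adjacent sites becomes ambiguous when the antibody accepts either phosphate as well as both. Protein can then shift from the double form to a single form without losing signal, and you would need to capture the digested peptides and measure each against a heavy partner by mass spectrometry.

Your dot blots show that this antibody requires both phosphates. An ERK molecule that loses either one drops out of the signal, so accumulating single forms cannot prop up your band.

Subtract background, divide phospho-ERK by total ERK in each sample, and calculate drug/vehicle within each replicate. Compare the log ratios between the two lines, and plot all four replicates with confidence intervals. The parental response shows that your drug stock works.

Provided the subline's interval sits tightly around one, write that it maintains doubly phosphorylated ERK at this dose and time. If you also want to claim that its growth is resistant, support that with a growth assay.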